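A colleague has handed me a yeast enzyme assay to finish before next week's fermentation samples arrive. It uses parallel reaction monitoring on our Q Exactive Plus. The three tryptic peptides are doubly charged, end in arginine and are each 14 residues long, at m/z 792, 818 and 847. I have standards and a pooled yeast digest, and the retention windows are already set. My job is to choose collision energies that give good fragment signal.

Ordinarily I would search around normalized collision energy 27, although that can overshoot badly for short, doubly charged, arginine-terminated peptides near m/z 400-460. Those apparently cleave so readily that they usually do best at a direct setting of 10-12, at or just above the instrument minimum.

Mine have 14 residues and sit around m/z 800, so that concern does not apply, and I have no reason to expect a maximum at the floor. I will test normalized 27 with a few settings on either side, then keep whichever gives the strongest clean fragments in yeast digest.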